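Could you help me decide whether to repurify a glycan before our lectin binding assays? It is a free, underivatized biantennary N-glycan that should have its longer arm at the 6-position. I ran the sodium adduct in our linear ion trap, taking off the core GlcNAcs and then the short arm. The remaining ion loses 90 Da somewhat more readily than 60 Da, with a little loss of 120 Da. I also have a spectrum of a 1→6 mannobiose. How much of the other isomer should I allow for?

Hold off on repurifying, because a pure sample can look like this. Your unbranched reference should give 60, 90 and 120 Da losses near 5:3.5:1, whereas cleaving the 3-arm last makes the same linkage give about 4:6:1. Subtracting that reference would create a false impurity. A 1→3 assignment needs 90 to be at least five times each other loss.

Rerun with the core removed last and look for 5:3.5:1. Suspect a mixture if the middle term stays above about 4.5. These ratios have limited support and cannot exclude a minor isomer, so check them on a known branched standard.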